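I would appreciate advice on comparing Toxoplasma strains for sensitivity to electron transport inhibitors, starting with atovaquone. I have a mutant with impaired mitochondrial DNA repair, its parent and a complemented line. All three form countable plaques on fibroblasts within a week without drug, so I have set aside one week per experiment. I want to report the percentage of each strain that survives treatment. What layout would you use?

Allow closer to two weeks. Untreated growth does not tell you how fast plaques will form under drug. Such a mutant may survive atovaquone yet leave no plaques at day 7, making it look just as sensitive as its parent.

Infect confluent fibroblasts with about 500 tachyzoites per well. After 4–5 hours, replace the medium with 1.5–3 μM atovaquone or matched solvent, and leave it on until fixation. Put solvent wells on their own plates and fix them at days 5–7, while they are countable. Fix one treated set at day 5 to catch rapid growth, which suggests resistance.

On days 5 and 7, search spare treated plates at high magnification for healthy vacuole clusters. If there is no clearing, keep incubating, because switching to a brief exposure would test recovery after washout.

Fix the main treated plates together around day 12, using methanol and then crystal violet. Count even small plaques. Each strain's survival is 100 × treated plaques / solvent plaques. Only one lineage supports that date, so confirm on your spares when clusters become countable.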